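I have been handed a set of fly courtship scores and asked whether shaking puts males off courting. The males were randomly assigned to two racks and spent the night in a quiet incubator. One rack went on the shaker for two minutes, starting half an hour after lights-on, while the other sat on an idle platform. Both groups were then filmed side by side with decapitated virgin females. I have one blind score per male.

My default is to compare shaken males with unshaken ones, which falls short when shaking is meant to reveal the effect of sleep loss. In that setting, a ZT12-ZT0 night can leave courtship intact although a later or longer window lowers it. Any deficit also mixes lost sleep with physical stress, so I would want the same total shaking in a shorter window ending at the same hour.

These males, however, had a quiet night and just two minutes of shaking, at a time when flies are normally active. There was no prolonged sleep loss, and the mechanical disturbance is exactly what I was asked about. The idle platform is the right control.

I will plot the individual scores, subtract the control mean from the shaken mean, and bootstrap males within each group for a 95% confidence interval. I will also check the videos for general immobility. Then I will report the difference as the immediate effect of brief morning shaking in this run. No additional schedules are needed.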